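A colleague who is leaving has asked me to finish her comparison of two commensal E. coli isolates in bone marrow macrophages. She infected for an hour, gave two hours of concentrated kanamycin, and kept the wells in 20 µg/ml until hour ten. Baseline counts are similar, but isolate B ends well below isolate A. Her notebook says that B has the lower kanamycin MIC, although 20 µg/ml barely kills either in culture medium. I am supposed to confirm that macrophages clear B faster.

Those last seven hours in kanamycin stand out, because the apparent loser is also the more sensitive isolate. Macrophages pinocytose the drug, and a dose that barely kills in medium can still lower intracellular counts. That could explain her whole gap, so an exact repeat would settle nothing.

I will find the lowest dose that kills both isolates completely within two hours and apply it after infection. Then I will wash three times with 1 ml of warm drug-free medium, lyse the baseline wells, and give the rest medium without any antibiotic, including penicillin and streptomycin. A parallel set will get her 20 µg/ml. Survival is the ten-hour colony count divided by the baseline count.

E. coli grows fast, so I will plate supernatants after washing, midway and before lysis. Their counts per well must stay small beside the lysate counts, or I will change the medium periodically or finish earlier.

I know of no correction factor, and the effect's size in phagosomes is uncertain. If B falls behind only with kanamycin, I will not credit the macrophages.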